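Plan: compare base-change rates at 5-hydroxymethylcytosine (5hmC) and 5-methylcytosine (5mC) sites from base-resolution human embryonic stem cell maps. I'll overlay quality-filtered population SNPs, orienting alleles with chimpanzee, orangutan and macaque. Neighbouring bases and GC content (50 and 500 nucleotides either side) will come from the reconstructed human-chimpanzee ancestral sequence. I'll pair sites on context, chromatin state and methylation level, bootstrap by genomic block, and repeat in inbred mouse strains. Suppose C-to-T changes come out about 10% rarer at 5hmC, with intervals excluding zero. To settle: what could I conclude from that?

I'll start with what the chemistry does to the labels. Bisulfite leaves both 5mC and 5hmC reading as C, so a Tet-assisted map depends on glucosylation protecting 5hmC and Tet oxidising 5mC. Incomplete protection hides some 5hmC, while incomplete oxidation lets some 5mC pass as it. Both mostly blur the classes and shrink a difference. Bisulfite also fragments DNA and skews coverage by composition, which GC matching largely handles. An inherited T can mimic conversion too, but both classes require retained C reads, and matching methylation level limits any imbalance.

Next I wonder whether using the ancestral sequence changes the pairing. Humans differ from that ancestor at roughly 0.6% of bases, or about six in a thousand-base window, with GC gains and losses partly cancelling. Immediate neighbours will seldom change, and both classes get the same treatment. That is far too little to generate a 10% gap. Ancestral context is also the sensible choice, since it better represents the sequence in which the mutation arose.

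What remains is that the marks were measured in cultured stem cells, while the mutations arose in generations of germ cells. A site called 5hmC usually carries it on only a minority of molecules, and could spend less time methylated in the germline than its partner. Because methylation raises C-to-T rates roughly tenfold, a difference of around ten percentage points could suffice. Matching on chromatin and methylation reduces this possibility, which bears on the explanation for the association.

I would conclude that sites hydroxymethylated in embryonic stem cells show about 10% fewer C-to-T changes than comparable methylated sites, consistent with modestly lower germline mutability. Agreement in mice would suggest that the pattern is conserved. I would report that as it stands, without treating 10% as the intrinsic difference in deamination or repair between the two bases.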